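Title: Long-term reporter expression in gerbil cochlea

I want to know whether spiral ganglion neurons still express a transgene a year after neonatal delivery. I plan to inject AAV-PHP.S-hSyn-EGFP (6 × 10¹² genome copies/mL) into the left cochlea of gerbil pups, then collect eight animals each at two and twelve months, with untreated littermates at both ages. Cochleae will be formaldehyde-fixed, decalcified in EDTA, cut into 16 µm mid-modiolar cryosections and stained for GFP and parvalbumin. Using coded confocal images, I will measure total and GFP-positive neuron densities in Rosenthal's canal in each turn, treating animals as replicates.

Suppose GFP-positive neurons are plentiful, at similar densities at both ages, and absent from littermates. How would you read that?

What would make a spiral ganglion neuron stain for GFP a year after injection? Once the vector enters, its genome persists mainly as an episome, and because the neuron no longer divides, that genome is not diluted. The promoter could fall silent, but GFP turns over in roughly days, so protein made in infancy would be long gone. Staining at twelve months therefore points to recent expression.

Over that year, our neuron also accumulates autofluorescent lipofuscin, which could mimic a reporter. However, untreated littermates have aged equally and undergone the same fixation and staining, and they are negative. That makes both pigment and nonspecific antibody binding unlikely explanations. Older bone may need longer in EDTA, but the protein is already fixed in place, and any antigen damage would tend to hide positive cells rather than create them.

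Could similar densities conceal neuron loss? If GFP were killing many cells, we would expect positive and total densities to fall, and we are measuring both in each turn. Growth of the canal could alter density, but the cochlea is essentially adult in size by two months. Replacement of lost cells is also implausible, since these neurons do not appreciably regenerate and the vector cannot replicate to spread to new ones.

We should keep in mind what the counts measure. Antibody staining can score a neuron as positive even after its output has declined, and we are comparing different animals, so a modest loss could fall within injection variability. Neither undermines the question of whether expression continues.

I would read this, with good confidence, as continued transgene expression in spiral ganglion neurons a year after neonatal delivery, with no evident fall in the density of expressing cells after two months. The risk of an artifact is low, and I would go ahead as planned.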